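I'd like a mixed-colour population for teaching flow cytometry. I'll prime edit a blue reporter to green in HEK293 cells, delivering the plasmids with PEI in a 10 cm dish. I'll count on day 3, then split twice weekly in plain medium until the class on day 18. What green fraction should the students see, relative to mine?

Your cells will compete for a fortnight after a treatment that hits them unequally, and propagation enriches whichever cope best. Mycobacterial geneticists meet this when deleting the normally essential ESX-5 secretion system: the mutants that grow tend to have unrelated membrane leaks that make the loss tolerable. Something besides the intended change decides who remains.

For you, that is probably transfection dose. Green cells are likely to have absorbed the most PEI and DNA, and to fall behind their neighbours. Expect a smaller fraction on day 18, even though the edit is permanent and may cost nothing.

Recount every three days until it settles. Before calling green cells unfit, sort both colours, rest them, and track a 1:1 mixture for twelve days, which should hold steady if the edit is neutral. To keep more green cells, use a milder reagent or integrate a selectable editor. Give that editor a CAG promoter instead of CMV, and verify its expression before faulting the guide.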